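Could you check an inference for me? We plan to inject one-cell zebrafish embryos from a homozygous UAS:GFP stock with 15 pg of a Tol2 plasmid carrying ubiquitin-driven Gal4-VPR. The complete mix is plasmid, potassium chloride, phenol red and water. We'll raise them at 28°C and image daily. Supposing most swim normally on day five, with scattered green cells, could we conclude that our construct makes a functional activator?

You would be judging a foreign regulator, under a promoter active everywhere, from animals that look well. When such a protein is harmful, health can be a sign that little of it is being made. Gal4-VPR expressed broadly and persistently through Tol2 kills essentially all zebrafish embryos at your dose, for unknown reasons, whereas most tolerate QF-VPR. A thriving dish might therefore seem to imply a faulty construct.

That lethality, however, depends on transposase, and your mix contains none. Tol2 arms can't move by themselves. Without the enzyme this plasmid appears harmless, probably because expression stays brief and sparse, so healthy larvae with patchy fluorescence are what a good construct should give.

Inject as planned. Green cells that are absent from uninjected siblings would let you conclude that your activator works.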